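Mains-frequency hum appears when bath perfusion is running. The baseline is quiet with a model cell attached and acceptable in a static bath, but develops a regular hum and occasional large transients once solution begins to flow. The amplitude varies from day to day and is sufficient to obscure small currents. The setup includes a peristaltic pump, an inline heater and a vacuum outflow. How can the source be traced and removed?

Most likely, the flowing solution connects the bath to pickup along the tubing, while intermittent suction causes the transients.

With a pipette in the bath, unplug the heater, substitute gravity flow for the unplugged pump, then briefly stop suction, watching the hum after each change.

If the heater is responsible, ground its shield to the amplifier's common ground or use a DC supply. For the pump, add a drip chamber to break the fluid column and keep the motor outside the cage. For suction, adjust the outlet to sip continuously and keep the outflow clear of the collected waste.

Day-to-day variation suggests leaks or salt creep, so clean and dry the chamber and rechloride the reference. If hum persists, use gravity feed with short, shielded tubing. Notch filtering is a last resort because it distorts currents.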